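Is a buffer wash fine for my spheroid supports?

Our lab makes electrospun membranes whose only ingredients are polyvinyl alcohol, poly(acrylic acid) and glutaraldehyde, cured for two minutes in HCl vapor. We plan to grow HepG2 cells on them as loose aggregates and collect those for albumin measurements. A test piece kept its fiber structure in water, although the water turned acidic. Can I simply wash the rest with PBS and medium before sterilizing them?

Washing with PBS and then medium is the usual first choice, and it is right here. It causes trouble when an adhesion peptide has been blended into such fibers, because the peptide leaches unless the first soak is about 12 hours in 1 M NaOH. Your ingredients include no peptide, so there is none to lose, and weak attachment suits aggregate formation. Go ahead and wash until the pH stays equal to that of fresh medium. Then sterilize, check an extract for cytotoxicity because you used glutaraldehyde, and seed.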